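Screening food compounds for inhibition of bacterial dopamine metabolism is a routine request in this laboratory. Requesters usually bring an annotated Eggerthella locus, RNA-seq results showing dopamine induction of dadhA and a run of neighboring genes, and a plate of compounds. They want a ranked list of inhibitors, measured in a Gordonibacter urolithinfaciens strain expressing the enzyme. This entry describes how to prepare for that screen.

The induced run extends beyond the structural genes, and the screening strain needs that extra DNA.

1. Clone dadhA–I with dadR and dadS. Choosing by predicted function would discard dadhD and dadhE, which look irrelevant but are as necessary as dadhF–H.

2. Keep this locus's own accessory genes, because the catechin set does not support the dopamine enzyme.

3. Demonstrate m-tyramine formation by LC–MS/MS before dispensing compounds. An incomplete strain can make enzyme protein while offering no activity to inhibit.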